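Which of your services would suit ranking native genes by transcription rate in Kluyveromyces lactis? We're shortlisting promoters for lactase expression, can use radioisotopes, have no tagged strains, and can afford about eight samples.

Genomic run-on is the method that best fits, although I'm an AI assistant and don't offer laboratory services, so you would need to run it yourselves or through a facility. It measures engaged polymerases independently of mRNA stability and needs no tagged strain. The catch is that the radioactive version requires a K. lactis array, since S. cerevisiae filters won't substitute. Check availability first. Without one, use a biotin run-on with sequencing, or spot 30 to 50 candidate genes on nylon yourselves.

I would spend the eight samples on four biological replicates in each of two conditions, your production medium and the most relevant comparison, such as lactose versus glucose. Harvest at the growth stage when you want lactase made. A reasonable starting protocol is a few hundred million cells, permeabilized in cold 0.5% sarkosyl and labeled with phosphorus-33 UTP for about five minutes at 30 °C. Pilot the incorporation first, normalize each spot to genomic DNA, and check for gene length bias, which can survive normalization and rank short genes too high. If signal on a whole-genome array falls with length more steeply than matched Pol II ChIP does, subtract the excess trend within each probe design. Without ChIP, you can't tell how much is real, so shortlist from both detrended and uncorrected ranks. On homemade filters, use probes of similar length and position within each gene.

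Pol II ChIP-seq with an antibody against the conserved Rpb1 tail also needs no tags, and is the better option if your facility already runs it, though input controls use some of the budget. If you only need strong promoters and can do without true rates, ordinary RNA-seq is the cheapest and easiest to outsource, but stable transcripts will flatter their promoters.

Whichever you choose, keep money for testing the best five to ten candidates. Put roughly 1 kb of upstream sequence in front of the lactase gene, integrate at one locus, confirm single copies and measure activity with ONPG. Include the LAC4 promoter as the benchmark, using its longer full regulatory region. Native LAC4 encodes lactase itself, so measure the parental background in each medium, or use a deletion strain grown on galactose.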